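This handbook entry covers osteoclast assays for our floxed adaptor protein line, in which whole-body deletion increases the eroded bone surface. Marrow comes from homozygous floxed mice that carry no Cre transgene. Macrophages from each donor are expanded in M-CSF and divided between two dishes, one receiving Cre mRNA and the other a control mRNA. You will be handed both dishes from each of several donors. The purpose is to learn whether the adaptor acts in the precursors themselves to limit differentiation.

Cultures can falsely suggest an intrinsic role when the gene was deleted throughout the donor before harvest, because altered surroundings may already have primed or enriched the precursors. These donors have no Cre, so the gene was functional until the cells were in the dish. Both halves of each preparation have lived the same life, and the ordinary paired comparison answers the question.

1. Label both dishes with their donor and process them together. Preparations vary from mouse to mouse, and pairing keeps that variation out of the comparison.

2. Check loss of the adaptor by immunoblot, and check viability in both dishes. Leftover protein can hide an effect, while unequal survival changes cell density and therefore fusion.

3. Seed equal numbers of live cells in replicate wells, placing both treatments on each plate. This keeps plate differences from being mistaken for treatment differences.

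4. Add M-CSF with a submaximal and a standard dose of RANKL, and keep some wells in M-CSF alone. The lower dose leaves room to see an increase, and the wells without RANKL establish the background.

5. Count TRAP-positive cells with three or more nuclei while blind to treatment. Also measure secreted TRAP and resorption on hydroxyapatite, since cell number and activity need not change together.

6. Average the wells for each donor and condition, then subtract the control value from the Cre value at each dose. Report the mean difference and its confidence interval, using donors as the sample size because wells from one mouse are not independent.

7. Read a consistent increase as support for the adaptor limiting differentiation within the lineage. No correction for the donor's environment is needed. If there is no difference, confine that conclusion to the stage and conditions tested, since this assay does not cover earlier progenitors or signals missing from the medium.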